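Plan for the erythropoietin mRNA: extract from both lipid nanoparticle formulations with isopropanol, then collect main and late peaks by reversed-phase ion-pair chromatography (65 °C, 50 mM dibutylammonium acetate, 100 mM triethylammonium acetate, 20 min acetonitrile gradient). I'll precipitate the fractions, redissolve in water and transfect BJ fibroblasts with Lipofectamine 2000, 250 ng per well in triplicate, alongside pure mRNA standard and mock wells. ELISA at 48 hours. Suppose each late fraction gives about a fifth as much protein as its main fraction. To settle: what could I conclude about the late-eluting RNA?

The late-eluting RNA is much less functional, yielding about 80% less erythropoietin per nanogram than main-peak RNA in both formulations.

Could purification itself explain that? Both fractions share the extraction, 65 °C column, ion-pairing reagents and precipitation. The late one sees only a few more minutes of heat and somewhat more acetonitrile, which is removed before transfection. That is far too little to explain a fivefold gap, and comparing the main fraction with the pure standard will show any general handling loss.

Equal doses and the same transfection reagent place the difference in the RNA itself. Longer retention suggests added hydrophobic groups, consistent with lipid adducts that impair translation.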